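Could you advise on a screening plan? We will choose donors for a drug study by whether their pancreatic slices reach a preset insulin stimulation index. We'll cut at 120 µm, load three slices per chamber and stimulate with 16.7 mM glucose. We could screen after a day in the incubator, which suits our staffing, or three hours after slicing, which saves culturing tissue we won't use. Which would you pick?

Your second option passes a lasting judgement on cells that have only just been roughly handled. Cells in that state often do their proper job poorly, however sound they were beforehand. Muscle researchers meet this when they detach C2C12 precursors to deliver DNA with a polymer. Perfectly capable cells then form few fibres, possibly because the treatment stresses them.

For you, the rough handling is slicing, and the job is releasing insulin. An early screen would push indices down against a fixed threshold, so you could reject scarce donors who would have qualified a day later.

Screen after the day in culture. Cutting causes a passing drop in glucose responsiveness, probably from stress, and three hours of washing seems too little to lift it. The evidence comes from few donors, so treat 24 hours as a working interval and keep it constant. Use coated dishes with a gas-permeable base, since submerged transwells risk starving the core of oxygen. Hold up to three slices per 1 mL at 30 °C with protease inhibitors, change the medium every 8–12 hours, and apply your threshold to the rested run.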